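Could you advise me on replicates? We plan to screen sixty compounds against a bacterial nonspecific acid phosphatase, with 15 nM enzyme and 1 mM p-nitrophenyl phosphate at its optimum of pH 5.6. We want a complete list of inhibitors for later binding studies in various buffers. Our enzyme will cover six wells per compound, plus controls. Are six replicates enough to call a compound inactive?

Look first at what those six wells have in common. They all repeat one set of conditions, while "inactive" is a claim about many. Replication narrows the uncertainty where you measured, but cannot reveal an effect that appears only somewhere else.

With these enzymes, pH can make that difference. Inhibition may be much weaker at the acidic optimum than at pH 8, and a ligand that inhibits at pH 8 can even stimulate in acid. The reversal is unexplained and rests on little evidence, so I can't say how often it happens. Six tightly agreeing wells could nevertheless put a real inhibitor on your inactive list.

Spend three wells at pH 5.6 and three in phosphate-free Tris at pH 8, with 100 µM compound. Find a linear time window for each, lengthening the slower incubation to spare your enzyme. Stop 60 µL samples in 100 µL of 3 M NaOH, since the product's colour depends on pH. Subtract enzyme-free blanks and normalise to vehicle in the same buffer. Treat the wells as two separate triplicates, and reject a compound only if neither shows reproducible inhibition beyond control scatter.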